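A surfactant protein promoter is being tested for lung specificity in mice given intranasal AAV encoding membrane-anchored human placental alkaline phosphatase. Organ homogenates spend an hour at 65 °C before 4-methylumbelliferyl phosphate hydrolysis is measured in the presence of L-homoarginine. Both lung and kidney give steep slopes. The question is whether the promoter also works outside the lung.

Treat the kidney slope as probable background until vehicle controls and a second readout show otherwise. Enzymes sharing a substrate contribute additive rates, so activity per milligram of protein is T = R + B, where R is reporter and B is surviving endogenous activity. Equating T with R requires negligible B, yet in mouse kidney B can stay large despite heat and inhibitor. Vehicle kidneys have R = 0, so they give V = B. Hence mean(T) − mean(V) estimates R. Because variation in B can mimic or mask a small R, calculate a confidence interval and accept an excess only with supporting staining or reporter mRNA.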